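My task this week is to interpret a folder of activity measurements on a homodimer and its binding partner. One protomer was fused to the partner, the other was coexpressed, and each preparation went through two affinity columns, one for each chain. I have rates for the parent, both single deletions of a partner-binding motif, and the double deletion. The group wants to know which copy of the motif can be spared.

My first impulse is to rank the rates and declare any harmless deletion dispensable. However, that assumes the complexes stayed assembled after capture. Removing the fused protomer's motif can let its companion escape, even if the motif is outside the dimer interface. Escaped chains make wild-type homodimers, which may conceal the loss. I will therefore request size exclusion with multiangle light scattering for each preparation, using the assay's buffer and temperature. Only constructs that persist as one species at the expected mass will count toward my answer.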